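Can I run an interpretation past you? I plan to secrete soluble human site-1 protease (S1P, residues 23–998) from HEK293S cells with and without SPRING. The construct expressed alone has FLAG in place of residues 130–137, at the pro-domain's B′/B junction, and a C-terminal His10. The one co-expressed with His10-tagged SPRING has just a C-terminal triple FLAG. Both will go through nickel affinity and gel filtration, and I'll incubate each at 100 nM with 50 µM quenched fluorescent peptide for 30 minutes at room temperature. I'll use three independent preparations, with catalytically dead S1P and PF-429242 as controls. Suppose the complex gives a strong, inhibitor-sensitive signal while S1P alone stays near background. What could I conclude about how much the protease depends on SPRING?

The dead enzyme and PF-429242 should establish that the signal comes from S1P, so I'd be comfortable that your complex is active. What I need to work out is whether SPRING is the only meaningful difference between the preparations.

Different C-terminal tags wouldn't bother me much, but that internal FLAG is in an awkward place. S1P starts as a zymogen and activates by cutting its own inhibitory pro-domain, first at B′/B and then at C′/C. Residues 130–137 contain the B′ and B recognition motifs, so you've replaced the sequence needed for the first step, and only in the enzyme made without SPRING. That could leave the pro-domain in place and give you a near-background signal even if normal S1P works reasonably well alone. It pushes in exactly the direction of your proposed effect, and three preparations would simply reproduce it.

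I'd express the same S1P construct, with an intact junction and the C-terminal triple FLAG, with and without SPRING. Purify both by anti-FLAG and gel filtration, check pro-domain processing on a gel, and compare initial rates at matched S1P concentrations. Adding purified SPRING to the S1P-only preparation would also test whether it stimulates the enzyme after secretion.

As designed, you could conclude that the complex is an active protease, but you couldn't say how much of that activity depends on SPRING, because its absence is confounded with the loss of the activation sites.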